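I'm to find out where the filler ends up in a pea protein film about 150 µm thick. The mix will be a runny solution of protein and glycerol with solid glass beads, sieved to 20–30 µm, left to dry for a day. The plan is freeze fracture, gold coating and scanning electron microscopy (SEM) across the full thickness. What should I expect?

I'll be locating an ingredient from relief alone, after it has had time to move. That can go wrong if it loses its outline on accumulating. Wax in these films is an example: SEM picks up the globules yet can miss enriched layers at the faces, probably because they look continuous with the protein.

My filler, however, is glass. It can't melt, spread or fuse during drying. Each bead will leave a large dome or socket wherever the crack meets it, and a crowded layer will still be plainly made of beads. Relief is just the signal I need.

Since glass is much denser than the solution, I expect beads concentrated toward the underside, and the fracture should show that directly. I'll follow the plan and count beads and sockets by depth.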